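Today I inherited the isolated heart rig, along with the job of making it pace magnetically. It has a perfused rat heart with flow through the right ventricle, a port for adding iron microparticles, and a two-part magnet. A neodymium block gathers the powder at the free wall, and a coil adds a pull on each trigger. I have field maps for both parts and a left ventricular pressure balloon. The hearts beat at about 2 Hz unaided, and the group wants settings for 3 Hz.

What strikes me first is that the block never switches off. With the coil idle, it still clamps the powder to the wall, just as a holding current would. That is good for retention, but I should expect hardly any capture. Excitation seems to come from loosened particles accelerating into tissue, and squeezing an already pinned clump provides little impact. Adding up forces from my maps would miss this entirely.

So the block has to go, and I will put up with losing some powder. The coil must do both jobs in turn.

First I will find the current that produces roughly 0.2 T and 42 T/m at the ventricle from the coil alone. Its core needs low coercivity, or I will have left another permanent magnet in the rig. A Hall probe will tell me whether the field really disappears.

Next I will check the driver. An edge lasts about LΔI/V, so a 30 mH coil changing by 16 A would need around 24 V for a 20 ms edge, which should suffice. I want to see the falling current actually reach zero.

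Then I will add 15 mg of roughly 8 µm particles under steady collection current and wait another minute. Only after that will I start square pulses at twice the current. At 3 Hz, I can use 50 ms on and about 283 ms fully off. I will count balloon pressure beats that follow the triggers, as electrical recordings will carry artifact.

Capture may last only seconds. If it fades, unwashed cryosections of hearts frozen before and after pacing, with a magnet in place, can show whether powder escaped.

The impact explanation is unproven, and I am borrowing settings for a different rig. I can test my reasoning by pulsing with the block present, then removing it without adding powder. If capture appears, the standing field was the obstacle.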